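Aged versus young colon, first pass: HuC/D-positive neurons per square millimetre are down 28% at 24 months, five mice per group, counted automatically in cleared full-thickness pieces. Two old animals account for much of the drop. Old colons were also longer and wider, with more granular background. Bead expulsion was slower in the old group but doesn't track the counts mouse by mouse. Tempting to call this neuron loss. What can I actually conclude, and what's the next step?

You can conclude that detected neuron density is lower in this old cohort, but not yet that neurons were lost. The same number spread over 39% more area would give exactly your 28% drop, and that takes only about 18% more length and width. With two of five mice driving it, the estimate is also uncertain.

First, multiply each animal's density by the length and circumference of the sampled region, allowing for stretch and clearing shrinkage. Similar totals would favor dilution by growth, while lower totals would support loss.

Next, hand count a few coded fields per mouse, keeping the myenteric and submucosal plexuses separate. The granules are probably lipofuscin, which can make software miss neurons or count false ones, and should also show in an unstained channel. Check the two low animals for poor antibody penetration and pathology, but keep them unless you find a technical failure. A less likely cause in adult colon is outer muscle peeling off unnoticed with the myenteric plexus, so inspect a 3D surface of each piece and count only where the layers are complete. If full-thickness counts prove unreliable, use peeled myenteric preparations with a far-red secondary.

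Slower bead expulsion is a separate finding for now. Ten mice give little power to detect a correlation, and muscle or neuronal subtype changes could slow it without altering totals. If the deficit survives these checks, confirm it in a larger cohort, adding nNOS and a second pan-neuronal marker to distinguish cell loss from weaker Hu staining.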